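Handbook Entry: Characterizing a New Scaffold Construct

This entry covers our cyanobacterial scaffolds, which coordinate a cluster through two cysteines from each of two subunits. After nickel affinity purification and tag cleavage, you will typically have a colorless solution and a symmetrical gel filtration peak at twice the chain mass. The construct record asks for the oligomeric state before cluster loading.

Leave that field blank until these steps are complete.

1. Hold an aliquot overnight at room temperature in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0. Adventitious metals can link the cysteines invisibly, and neither reductant nor brief EDTA exposure guarantees their removal.

2. Inject treated and untreated aliquots at matching concentrations onto the same calibrated column in degassed, reducing buffer. A change to monomer suggests that metal held the original dimer together.

3. Repeat with the cysteine-to-alanine variant, after confirming its fold by circular dichroism. Monomer in both runs places the link at those residues.

4. Clear the chelator, then incubate anaerobically overnight with 5 mM DTT and up to twelvefold ferric chloride and sodium sulfide. Desalt and size promptly, because the cluster can decay. Even partial formation of colored dimer, absent in the variant, supports cluster-driven pairing.

5. Enter "monomer" if all tests agree, or "probable dimer" if pairing outlasts mutation and verified stripping. Attach elemental analyses from before and after treatment, because the metal explanation rests on little direct evidence.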